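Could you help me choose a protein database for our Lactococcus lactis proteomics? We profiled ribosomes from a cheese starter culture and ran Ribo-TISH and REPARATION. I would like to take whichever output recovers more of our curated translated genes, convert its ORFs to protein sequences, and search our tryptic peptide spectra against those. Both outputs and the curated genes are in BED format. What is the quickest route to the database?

Check that the calls span whole proteins before you export them. Ribo-TISH's bacterial calls are mostly short stretches inside genes. Those in frame end at the proper stop, so a comparison of stops can look excellent even though your database would lack all the upstream peptides.

1. For each caller, count curated coding regions matched at 70% reciprocal overlap: `bedtools intersect -u -s -f 0.7 -r -a curated.bed -b candidate.bed | wc -l`. Divide by the curated total.
2. Rerun at 0.01 and 0.9. The first asks whether anything was called there, and the second asks whether it was nearly complete. The middle setting is a practical compromise.
3. If recovery collapses as you tighten the cutoff, open the lost genes in a browser and look for nested calls.
4. Choose on the 70% result, additionally requiring the same stop, because a wrong frame gives the wrong protein.
5. Translate the chosen calls, and add the annotated proteins for any curated genes they missed.

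Treat the predicted N-termini as provisional, since overlap cannot establish exact starts.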